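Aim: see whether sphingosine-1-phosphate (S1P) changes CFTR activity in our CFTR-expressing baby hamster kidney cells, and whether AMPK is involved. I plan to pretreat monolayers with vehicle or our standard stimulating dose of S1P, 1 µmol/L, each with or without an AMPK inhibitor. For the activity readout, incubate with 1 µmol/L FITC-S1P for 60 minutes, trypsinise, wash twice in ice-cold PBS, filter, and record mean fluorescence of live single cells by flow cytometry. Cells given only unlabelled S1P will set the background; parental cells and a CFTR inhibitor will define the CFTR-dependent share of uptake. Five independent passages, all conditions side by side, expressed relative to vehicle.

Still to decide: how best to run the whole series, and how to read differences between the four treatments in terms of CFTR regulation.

Your tracer concentration is the same as your stimulating dose, and FITC-S1P can retain agonist activity. S1P receptors respond at roughly nanomolar to tens of nanomolar concentrations, so 1 µmol/L could stimulate substantially even if the label cost tenfold to a hundredfold in potency. Receptor signalling and AMPK phosphorylation take minutes, whereas uptake accumulates for an hour. Your vehicle cells would therefore probably spend most of the assay stimulated too. Parental cells and the CFTR inhibitor won't reveal that.

Any unlabelled S1P left from pretreatment could also compete with the tracer. At equal concentrations, that could cut saturable uptake by up to roughly half without any regulation, although washing should remove most of this problem.

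As planned, I would expect little difference between vehicle and S1P even if S1P does regulate CFTR. If AMPK inhibits the channel, its inhibitor could raise uptake in both groups, which you might misread as basal regulation.

I would run the four treatments with an S1P-free readout, such as the initial rate of forskolin-stimulated iodide flux or patch clamp, keeping your parental and CFTR inhibitor controls. An S1P effect that shrinks with AMPK inhibition, judged against the inhibitor alone, would then support AMPK involvement. To keep uptake as a secondary assay, first find a lower tracer dose and short pulse that leave AMPK phosphorylation at baseline, and wash out the pretreatment before adding it.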